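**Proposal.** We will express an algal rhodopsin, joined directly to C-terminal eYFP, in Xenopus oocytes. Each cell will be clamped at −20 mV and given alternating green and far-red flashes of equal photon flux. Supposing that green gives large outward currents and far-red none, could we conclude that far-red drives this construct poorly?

**Review.** This draws a negative conclusion from a labelled molecule, and labels can change what their carriers do. Mass tags, for instance, can make phosphopeptides slip through enrichment tips that retain unlabelled ones. Likewise, a C-terminal tag can silence a working rhodopsin, so a wholly unresponsive fusion would need retesting both untagged and with a targeting leader and an intervening Kir2.1 trafficking signal.

That explanation requires a disabled pump, however, and the green responses would show it working in the very same cells. A fusion that gives clear currents needs no redesign. The conclusion would stand, so keep the construct and report each far-red response relative to that cell's green response.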